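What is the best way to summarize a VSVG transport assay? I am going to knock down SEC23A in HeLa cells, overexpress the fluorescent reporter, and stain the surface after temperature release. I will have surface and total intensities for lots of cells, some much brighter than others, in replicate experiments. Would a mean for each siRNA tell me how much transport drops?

It would understate the drop in bright cells, which lose nearly a third against about a tenth in the modest majority (rough figures from scant evidence). Keep them, avoid saturation, and calculate background-corrected surface/total per cell. Compare knockdown with control within identical total-intensity bins across replicates.

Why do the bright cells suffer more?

That is not established. SEC23B sustains most transport at modest loads and might not cope with large ones, or bright cells might have more ER stress. Binning cannot distinguish these. Either way, report bins separately unless your effect is flat across them.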